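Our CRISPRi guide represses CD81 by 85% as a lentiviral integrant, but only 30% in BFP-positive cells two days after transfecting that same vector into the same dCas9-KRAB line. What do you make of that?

Most likely, two days is just too early. CRISPRi stops new transcription, but existing CD81 mRNA and surface protein still have to decay or be diluted by division, and the guide takes part of the first day to accumulate. Your integrant has presumably had much longer to reach steady state, and its 85% shows that both the guide and the dCas9-KRAB work.

I'd stain on days two, four and six, alongside a transfected non-targeting guide, keeping the cells dividing. Sort the BFP-positive cells on day two and replate them if you can, because the marker will fade as the plasmid is lost. For a quicker answer, run RT-qPCR on some of those sorted cells. Strong mRNA repression with modest protein loss would confirm the lag.

If the mRNA is also barely down, guide supply is the next suspect, since detectable BFP doesn't guarantee enough guide. You can check that in your existing data by splitting the BFP gate into dim, middle and bright thirds. Better repression in the brightest cells would argue for a tighter gate or more efficient delivery. If even those stay poorly repressed, compare a guide-only plasmid co-transfected with BFP, since a strong Pol II cassette on the same plasmid can lower Pol III output, though that's uncertain for guides.

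Should the plasmid dilute out before CD81 falls far enough, transfect again around day three, or stay with lentivirus and read at five to seven days when you need full knockdown.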